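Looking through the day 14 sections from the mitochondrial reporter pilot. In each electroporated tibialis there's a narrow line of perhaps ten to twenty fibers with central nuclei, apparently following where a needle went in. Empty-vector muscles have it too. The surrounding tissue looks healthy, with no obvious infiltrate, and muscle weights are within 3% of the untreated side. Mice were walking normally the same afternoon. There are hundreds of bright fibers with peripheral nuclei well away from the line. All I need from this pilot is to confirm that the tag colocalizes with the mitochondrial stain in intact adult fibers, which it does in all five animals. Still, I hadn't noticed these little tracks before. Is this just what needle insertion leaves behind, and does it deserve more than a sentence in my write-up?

Yes, that is a typical needle track. Fibers injured by the needle, or by the strong field beside a needle electrode, have regenerated by day 14, and their nuclei can stay central for months. Finding it in empty-vector muscles argues against reporter toxicity, and your colocalization result stands.

Take your images from fibers with peripheral nuclei well away from the line, since regeneration can alter mitochondrial organization. One sentence is then enough: "Narrow tracks of centrally nucleated fibers, consistent with needle injury, occurred in both reporter and empty-vector muscles, and colocalization was assessed in intact fibers away from these tracks."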